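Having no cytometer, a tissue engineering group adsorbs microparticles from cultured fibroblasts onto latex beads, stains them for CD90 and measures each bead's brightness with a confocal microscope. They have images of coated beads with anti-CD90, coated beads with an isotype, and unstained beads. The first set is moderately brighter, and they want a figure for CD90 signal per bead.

None of these controls exposes anti-CD90 to particles lacking CD90. Whatever the detector, brightness = autofluorescence + sticking to latex + sticking to particles + specific binding. An isotype need not reproduce either sticking term, and empty beads omit the second.

Identically processed particles from confirmed CD90-negative cells, equally loaded and stained with anti-CD90, approximate all three backgrounds. Hence specific signal ≈ test − negative, credible only when consistently beyond the variation among negative preparations.

Check the latex term by staining blocked, empty beads. If it persists, try staining and washing before coupling, still including negative particles.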